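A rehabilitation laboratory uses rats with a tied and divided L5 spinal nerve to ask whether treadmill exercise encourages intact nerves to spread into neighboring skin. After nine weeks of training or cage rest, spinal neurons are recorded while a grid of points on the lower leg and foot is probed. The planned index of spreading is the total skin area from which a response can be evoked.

A grid point scores positive whenever an axon ending there excites the recorded neurons. The map therefore combines territory served by spared nerves, S, with any served by L5, R:

Measured area = S + R − their overlap.

The proposed index assumes R is zero. However, L5 axons can emerge above the tie and bypass it, restoring conduction from the sciatic nerve in two weeks and reaching the foot in three to four. At nine weeks, a larger map could reflect either source, and one measurement cannot determine both.

To obtain S, force R to zero in both exercised and rested rats. Map once, then search the ventral aspect of the ligature microscopically, remembering that new nerve is translucent before it whitens. Release the stump and cut through it and all outgrowth at the first lesion. Map again. End by stimulating the sciatic nerve while recording centrally cut, 30–50 µm filaments from most of the L5 dorsal root. Any evoked response means the interruption was incomplete.

Compare groups using the second maps, and show the first alongside them. The estimate of S is approximate, because the cut also quiets spontaneous L5 activity that may influence spinal responsiveness.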